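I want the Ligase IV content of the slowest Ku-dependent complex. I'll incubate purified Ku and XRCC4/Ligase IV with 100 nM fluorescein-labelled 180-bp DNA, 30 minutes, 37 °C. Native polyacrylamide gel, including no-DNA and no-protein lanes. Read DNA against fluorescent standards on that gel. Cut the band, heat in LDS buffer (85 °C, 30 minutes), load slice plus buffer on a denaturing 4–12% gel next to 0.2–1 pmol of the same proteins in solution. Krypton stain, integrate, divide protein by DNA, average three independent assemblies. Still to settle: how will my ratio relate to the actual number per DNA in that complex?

The sample starts inside a gel slice while the standards start in solution, so any Ligase IV left behind would lower my ratio. However, the slice is unfixed, thoroughly heated in detergent and loaded with its buffer. Protein that diffuses out is retained, and electrophoresis drives out the remainder, as in an ordinary second-dimension gel. Losses should be small for a protein of roughly 100 kDa. Sample and standards are then the same protein stained in the same gel, and the no-DNA lane lets me check for comigrating free protein. The molar ratio should therefore approximate the average number of Ligase IV molecules per DNA in that band, with no recovery correction needed.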